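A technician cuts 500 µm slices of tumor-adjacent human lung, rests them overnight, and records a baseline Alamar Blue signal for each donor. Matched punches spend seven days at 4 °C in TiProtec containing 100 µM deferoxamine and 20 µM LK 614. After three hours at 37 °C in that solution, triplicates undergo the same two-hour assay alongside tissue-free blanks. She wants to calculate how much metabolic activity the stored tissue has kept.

Start with what produces the signal. Metabolizing cells reduce the dye to a fluorescent product, which adds to the background of the reagent and medium. Within the linear range, a well therefore reads S = B + kA, where B is the blank, A is tissue activity, and k depends on incubation time, volume and reader settings.

For equally sized punches assayed identically, k is the same before and after storage. Subtracting B and taking the ratio cancels it:

Retained activity (%) = 100 × (stored signal − blank) / (baseline signal − blank).

Next, ask whether the formulation needlessly lowered A. That can happen when lung slices spend three to four weeks with iron chelators and are rewarmed in them. Metabolism then falls without a matching change in live/dead staining, and the chelators are better omitted.

These punches were stored for seven days. Through two weeks, TiProtec preserves metabolism similarly with or without chelators, so she can keep her recipe. She should average the triplicates, apply the formula using each donor's own baseline, and report the percentages as ordinary recovery from storage.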